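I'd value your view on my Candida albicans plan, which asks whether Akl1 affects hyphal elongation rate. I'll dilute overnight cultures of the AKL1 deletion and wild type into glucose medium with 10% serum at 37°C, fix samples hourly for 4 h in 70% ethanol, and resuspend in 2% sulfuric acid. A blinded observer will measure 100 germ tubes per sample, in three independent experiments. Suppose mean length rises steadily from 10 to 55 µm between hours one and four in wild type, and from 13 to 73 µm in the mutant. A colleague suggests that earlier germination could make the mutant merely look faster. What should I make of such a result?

A fixed sample tells you how long the germ tubes have become, which depends on both when they emerged and how fast they have grown since. A single time point can't separate those two things, but a time course can. With steady growth, an earlier start shifts the line of length against time upward, while faster elongation makes it steeper.

So could a head start produce your numbers? The wild type gains 45 µm in three hours, or 15 µm per hour, and the mutant gains 60 µm, or 20 µm per hour. If the mutant simply germinated earlier and then grew at the same speed, its 3 µm lead at one hour would still be about 3 µm at four hours. Instead, it widens to 18 µm. Extending each line back to zero length also gives a rough emergence time of 20 minutes for both strains, so there is no hint of a head start. Late germinators could drag down a mean by adding short tubes, but in serum at 37°C most cells germinate within about the first hour, and your lengths rise steadily thereafter.

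I would read this as the deletion elongating about a third faster, consistent with Akl1 normally restraining hyphal extension. Fit a slope for each strain in each experiment and compare those, using the three experiments as your replicates. The slopes are also your answer to your colleague.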